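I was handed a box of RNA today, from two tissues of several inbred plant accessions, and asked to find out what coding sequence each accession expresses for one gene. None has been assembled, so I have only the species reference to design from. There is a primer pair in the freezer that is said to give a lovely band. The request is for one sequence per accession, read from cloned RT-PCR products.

My first impulse is to use the freezer pair and keep the commonest clone. But what would that count measure? It would reflect how well each transcript amplifies as well as how abundant it is. Inbreeding doesn't rescue me, because two copies of a first exon can splice onto the same downstream exons. If their 5′ UTRs differ, the scarcer message could supply most of my clones, with a lovely band in every replicate.

So I need a second forward primer on every accession, starting with the first run. If I wait for trouble, I may never see any.

I'll begin by searching the reference for extra exon copies, going many kilobases upstream. Copies that match there might differ in my plants. Then I'll choose two non-overlapping sites in the 5′ UTR, one beside the start codon and one farther out. Each primer gets its own tube with the same 3′ UTR primer. The tissues stay apart, and I'll clone products of every size.

How many clones do I need? About twelve per reaction will do to start. Seeing a form at amplicon frequency f with 95% probability takes ln(0.05)/ln(1−f), which is 29 at 10%. Extra picking helps detection but leaves the skew intact.

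I'll score each reaction separately, grouping by UTR and coding sequence together. A rare variant with its own UTR would suggest another copy, and I won't discard a singleton before checking the other primer's clones.

If both primers support one sequence and nothing else recurs except splice variants, I'll accept it. Otherwise, I'll sequence the locus with its upstream region, assign each transcript to a copy or allele, and report all confirmed forms.

Should anyone ask which predominates, I'll use 5′ RACE from a shared exon. Finding carriers takes copy-specific genomic PCR, with absences confirmed by sequencing, and suspected loss of function needs complementation.

I don't know how common this problem is, and my report should say that two agreeing primers could still miss a divergent copy.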